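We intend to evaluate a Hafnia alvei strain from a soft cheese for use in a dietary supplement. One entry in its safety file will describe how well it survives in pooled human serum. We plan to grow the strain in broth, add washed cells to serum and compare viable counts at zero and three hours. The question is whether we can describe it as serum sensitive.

A serum count arises in two stages. The broth first produces cells in a particular state, and those cells then die or divide in serum. The ratio R = final count ÷ starting count therefore belongs to a strain and its growth history together.

It follows that a small R from one broth need not hold for another. In E. coli Nissle 1917, R is far below one after LB but reaches several dozen after M9 glucose. Uncultured Nissle from mono-colonized mouse feces also withstands serum. That reversal is unproven in Hafnia, but the same two media are the starting point for a relative of E. coli.

So we need two ratios. Shake cultures for 24 hours at 37 °C in LB and in M9 containing 0.5% glucose and 1 mM thiamine. Mix 25 µL of PBS-washed cells at 2 × 10⁷ per mL with 75 µL of serum, and hold them still at 37 °C for the three hours. Check that Nissle reverses in the same run.

Since a safety screen asks whether the strain can survive, the larger R governs. If either culture persists or grows, we enter the strain as potentially serum resistant.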